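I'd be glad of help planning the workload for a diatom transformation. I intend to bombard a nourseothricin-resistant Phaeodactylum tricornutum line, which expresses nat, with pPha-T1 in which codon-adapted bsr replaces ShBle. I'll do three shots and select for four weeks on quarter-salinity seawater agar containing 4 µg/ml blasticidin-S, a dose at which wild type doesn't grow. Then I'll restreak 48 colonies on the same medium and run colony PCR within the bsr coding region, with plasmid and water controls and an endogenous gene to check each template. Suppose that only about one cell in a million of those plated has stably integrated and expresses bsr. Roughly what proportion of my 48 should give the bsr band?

If most of your colonies lacked bsr despite good PCR controls, I would look back at the selection, because the dose was established on wild type and you are bombarding a nat line. With transformants at one in a million, even a similarly rare background of survivors would halve your positive fraction.

Could Nat itself protect the cells? It acetylates the β-lysine of streptothricins, and blasticidin also carries a β-amino acid side chain. However, the rest of the molecule is very different, and Nat would have to recognize and inactivate it efficiently, so useful cross-resistance is unlikely. It would also show up as widespread growth. An unbombarded plate of the nat line at the same density will reveal this.

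Untransformed cells might also persist as the drug weakens or nearby transformants deaminate it. Low salinity favors blasticidin activity, though, and these cells should fail on fresh restreak plates. Restreaking also dilutes leftover plasmid that could give a false band.

I would expect nearly all to give the bsr band, roughly 90% or more, or about 43–48 of your 48. The one-in-a-million frequency sets the colony yield rather than the positive fraction, so plate around 10^8 cells in total to have enough to pick.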